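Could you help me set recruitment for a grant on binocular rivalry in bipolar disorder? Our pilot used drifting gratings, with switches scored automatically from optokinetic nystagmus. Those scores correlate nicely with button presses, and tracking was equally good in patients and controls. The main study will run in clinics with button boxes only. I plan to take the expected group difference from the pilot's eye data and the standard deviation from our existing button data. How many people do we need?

Ordinarily you would plug in the pilot difference, but yours is probably too small, so you would overrecruit. Nystagmus scoring can overcount slow switchers and undercount fast ones despite correlating well with reports. Steady false alarms plus proportional misses would explain this.

Evidence is limited, so check your detector. Fit eye rate = h × reference rate + f in each group, confirming with physical motion reversals because noisy presses also flatten the slope. If the groups share coefficients, divide the pilot difference by h. Otherwise, correct each mean as (rate − f)/h. Calculate recruitment across that corrected difference's uncertainty interval.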